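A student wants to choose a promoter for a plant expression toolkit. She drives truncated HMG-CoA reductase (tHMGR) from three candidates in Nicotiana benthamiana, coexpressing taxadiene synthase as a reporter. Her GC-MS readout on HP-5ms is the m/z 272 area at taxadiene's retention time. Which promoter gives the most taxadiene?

**What would most people try first?** They would rank the areas. However, tHMGR raises a nearly coeluting native compound sharing m/z 272, 257, 122 and 107, so areas can rise without extra taxadiene.

**How can she expose this?** She should express each tHMGR construct without the synthase and collect full scans. The native compound shows extra ions at 218, 203, 175 and 147, about 0.1 minute before taxadiene.

**When can she rank the promoters?** She can do so after separating the compounds chromatographically and integrating only the synthase-dependent peak matching taxadiene's spectrum.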